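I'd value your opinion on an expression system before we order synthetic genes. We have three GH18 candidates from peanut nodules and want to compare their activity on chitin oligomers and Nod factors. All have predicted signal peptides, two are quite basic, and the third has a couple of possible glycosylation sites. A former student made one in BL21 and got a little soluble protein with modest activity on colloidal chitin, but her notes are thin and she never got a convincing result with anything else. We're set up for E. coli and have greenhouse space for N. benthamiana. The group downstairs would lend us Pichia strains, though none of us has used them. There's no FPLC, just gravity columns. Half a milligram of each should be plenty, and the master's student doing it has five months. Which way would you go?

I'd use transient expression in N. benthamiana, with the proteins secreted. These are probably secretory proteins, so the plant handles their disulfides and any glycosylation, and half a milligram is realistic from tens of grams of leaf if they express reasonably. The BL21 result is too thin to count strongly either way.

The main catch is that leaves make their own chitinases, especially after agroinfiltration, so you'll need purification and proper controls.

1. Order each gene with its signal peptide and a C-terminal His tag, for a vector such as pEAQ-HT. Check the basic two for C-terminal vacuolar targeting extensions and omit any you find. Sow plants now, since they need four to six weeks.
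2. Infiltrate at an OD600 of about 0.4 and compare apoplastic wash with total extract by anti-His blot at days three, five and seven. Tags can be clipped in the apoplast, so also look for a new Coomassie band.
3. Scale up to 20 or 30 plants per construct and purify on gravity nickel columns, preferably from apoplastic wash. Gravity cation exchange is a useful second step for the basic pair.
4. Take empty-vector leaves through the same purification, and confirm hits with a catalytic glutamate mutant. Check activity on chitin oligomers before spending Nod factor.

Handling or assay pH may hide Nod factor cleavage even when oligomers are digested. Before accepting a negative, extract well away from the pI (pH 7.5 for a pI near 9), immediately add an equal volume of glycerol to the eluate, neutralise it and assay fresh at pH 7 as well as pH 5.

Design the genes so that the mature coding regions can also go into a pET vector, and try SHuffle cells at 16 to 18 °C while the plants grow. If all three come out soluble and active on oligomers, stay with E. coli, where repeat preps are quicker and background is less troublesome.

Pichia is better if you later need many milligrams or can't remove the plant background, but learning it could take a month or more, and it may overglycosylate the third candidate. I'd borrow it only if neither route gives usable protein by week eight, which still leaves the student time for the comparison.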